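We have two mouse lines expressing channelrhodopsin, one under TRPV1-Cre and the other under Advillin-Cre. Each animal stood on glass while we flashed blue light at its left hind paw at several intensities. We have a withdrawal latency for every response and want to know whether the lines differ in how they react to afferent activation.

Latency reflects which afferents fire and when. A flash synchronizes them, so different populations can trigger similar reflexes. Gradual light spreads recruitment out, possibly letting touch fibers inhibit nociceptive signaling, though that explanation is untested. Similarity under flashes therefore need not survive a change of waveform.

Test both flashes and a shared ramp, I(t) = Imax × t/(15 s), stopping at withdrawal. Because one mouse may respond promptly on one ramp and late on another, collect at least seven each. Compare the lines on each animal's median latency and its SD/mean.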